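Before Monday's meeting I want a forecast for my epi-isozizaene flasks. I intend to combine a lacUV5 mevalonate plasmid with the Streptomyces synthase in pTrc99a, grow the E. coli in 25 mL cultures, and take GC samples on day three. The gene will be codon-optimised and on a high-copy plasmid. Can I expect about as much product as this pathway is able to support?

No, I should forecast about a third of what the same gene gives from pBbE7a in a host with T7 polymerase. My construct probably won't make enough synthase, although the T7 system also boosts early pathway enzymes, which could explain its advantage. I'll therefore borrow the whole arrangement: pBbE7a, DH1(DE3) and the lacUV5 pathway on p15A. My pTrc99a construct becomes the control, sharing that host and upstream plasmid. On Monday I'll propose running both and continuing with T7 if it wins.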